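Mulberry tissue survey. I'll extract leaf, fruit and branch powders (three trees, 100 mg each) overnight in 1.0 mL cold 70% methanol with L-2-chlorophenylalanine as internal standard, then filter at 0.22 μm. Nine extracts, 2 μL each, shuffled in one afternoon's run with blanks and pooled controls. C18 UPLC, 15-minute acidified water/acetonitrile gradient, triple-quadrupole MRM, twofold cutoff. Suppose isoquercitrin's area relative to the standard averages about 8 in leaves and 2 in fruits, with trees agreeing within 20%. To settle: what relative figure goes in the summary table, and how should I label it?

If I follow an isoquercitrin molecule out of the powder, I first spend a night in cold 70% methanol. I dissolve readily, and the glycosidases and oxidases that might attack me are largely suppressed. I pass through the filter with little reason to stick in that much solvent, then wait a few hours in a capped vial. I should reach the column intact, whichever tissue I came from.

Could my place in the queue matter? Sensitivity and retention can drift, but nine extracts with blanks and pools take only about four to five hours. I would roughly expect a signal change of 5 to 15%, partly corrected by the internal standard and spread across tissues by shuffling. To pull a fourfold difference down to the cutoff, drift would have to favour leaves twofold. That is implausible, and the pooled controls would reveal it, along with any peak slipping out of its window.

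My least predictable moment comes in the electrospray, where I compete for charge with whatever elutes beside me. Those neighbours differ between leaf and fruit, and chlorophenylalanine elutes at another time, so it cannot fully correct for them. Agreement between trees would not expose this bias either. Still, the injection is only 2 μL, and most fruit sugars and acids leave near the solvent front. A difference in suppression of a few tens of percent seems a reasonable rough guess. That could make the true ratio three or five, but is unlikely to bring it below two.

I would therefore enter about 4 for leaf relative to fruit, which passes the twofold cutoff. I would label it "Isoquercitrin relative abundance, leaf/fruit ratio of mean internal-standard-normalised MRM peak areas, equal powder mass, n = 3 trees". I would give the means of 8 and 2 with their spread, state whether the powder was dry or fresh, and footnote the figure as semi-quantitative, without correction for tissue-specific recovery or matrix effects.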